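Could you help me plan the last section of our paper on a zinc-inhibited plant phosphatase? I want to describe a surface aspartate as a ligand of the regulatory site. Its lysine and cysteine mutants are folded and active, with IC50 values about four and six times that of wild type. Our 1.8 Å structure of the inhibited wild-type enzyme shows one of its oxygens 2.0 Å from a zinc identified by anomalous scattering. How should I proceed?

Assign the aspartate as a ligand. Modest lysine and cysteine effects cause trouble when they prop up a merely modelled contact despite a silent alanine. Your contact was observed directly in the zinc-bound enzyme.

Lead with the structure, showing the density, anomalous peak and bond distance. Follow with the titrations, giving IC50 and maximal inhibition as the functional consequences of changing that residue. Agreement between structures and mutants varies among labs, so check occupancy and crystal contacts during your usual validation, then write it up.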